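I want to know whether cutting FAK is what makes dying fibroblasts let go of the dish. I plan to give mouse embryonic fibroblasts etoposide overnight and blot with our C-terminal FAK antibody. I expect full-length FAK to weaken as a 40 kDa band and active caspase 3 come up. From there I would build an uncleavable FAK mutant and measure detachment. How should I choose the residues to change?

Normally I would mutate aspartates near the predicted cut, but that assumes a cut produced the band. In these cells, the band is FRNK, which matches FAK's C-terminus and is newly made from its own transcript. An uncleavable FAK would not remove it. Before designing anything, I need Fak exon 15 knockout fibroblasts, which lack FAK but keep the internal transcription unit. I will treat them alongside wild-type cells. If the band still appears, it cannot be a FAK fragment, so I will shelve the mutants and run RT-PCR for FRNK's unique noncoding exon.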